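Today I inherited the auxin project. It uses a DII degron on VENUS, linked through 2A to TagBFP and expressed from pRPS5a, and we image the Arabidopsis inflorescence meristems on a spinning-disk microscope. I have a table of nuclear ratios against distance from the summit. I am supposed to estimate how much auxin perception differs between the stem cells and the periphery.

I should first map the same cassette without DII on our spinning disk. This backbone has a lower central VENUS/TagBFP ratio with no degron at all, so an auxin version can also exaggerate stem-cell perception.

Using identical settings and one cell layer, I will calculate center/periphery for every plant, divide the sensor average by the control average, and resample plants from both lines for an interval. I can claim greater central perception only if that result is convincingly under one. My present table cannot settle the question.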